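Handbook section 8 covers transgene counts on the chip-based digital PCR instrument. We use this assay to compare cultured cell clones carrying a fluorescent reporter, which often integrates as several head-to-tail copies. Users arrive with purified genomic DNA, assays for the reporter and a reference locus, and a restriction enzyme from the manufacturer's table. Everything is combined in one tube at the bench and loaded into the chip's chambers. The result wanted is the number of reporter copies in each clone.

Qualify each combination of enzyme, mix and temperature before loading samples. Copies still joined at loading share a chamber and register as one. A recommendation does not guarantee cutting: in QX200 EvaGreen Supermix, HindIII-HF and BamHI-HF can do very little at room temperature yet work at 37 °C, while ScaI-HF cuts without warming. That knowledge is limited to one formulation, so our chip mix needs its own check.

1. Map the sites. The enzyme must cut between reporter copies to separate them, and must spare both amplicons so that they remain detectable.
2. Make two 22 µL reactions with 1× chip mix, 5.5 U of enzyme and about 140 ng of DNA. The real mix is essential because activity depends on the buffer, and this much DNA is visible on a gel.
3. Hold one at room temperature and one at 37 °C for 15 minutes. This reveals whether bench setup is sufficient.
4. Run both on agarose alongside uncut DNA and a digest in the enzyme's own buffer. These controls show what failure and success look like: a high band and a smear, respectively.
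5. Adopt a condition that matches the digested control, and complete it before loading, because later cutting cannot redistribute copies. If neither matches, use another enzyme, or digest separately and dilute into the mix.
6. Compare blanks with and without any warm step, to ensure that it does not add positives.
7. Confirm the count against a predigested aliquot or a known clone, because some repeats may remain joined within a smear.

Record the qualified conditions, and repeat the check whenever the enzyme or formulation changes.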